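Picture a tiny disk of lipid and protein, built to carry a signal to mouse blood progenitors in culture. Leave it empty and the cells can still multiply more than in buffer. Nobody knows why, but compare loaded disks with buffer alone and you award that growth to the cargo.

Now take fly larvae, where the Gal4 driver used to express muscle genes can itself weaken responses to transmitter packets. Again the cause is unknown, and comparison with wild type blames the transgene. In both cases, the means of delivery is doing something.

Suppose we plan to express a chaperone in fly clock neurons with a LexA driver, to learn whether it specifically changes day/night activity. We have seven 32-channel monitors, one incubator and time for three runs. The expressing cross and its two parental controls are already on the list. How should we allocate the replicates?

Before dividing anything, ask what separates these groups. One makes an extra protein, and a burden can act whatever its identity. That burden is our empty disk, and more replicates could simply make a false claim more convincing. Unlike the muscle case, a driver-only control won't capture it.

We know that with tim-Gal4, unrelated proteins can shift day/night activity while period and rhythm strength stay normal. With LexA, we can only suspect it and check. So give one monitor's worth of flies to each of seven genotypes: the driver alone, the driver with chaperone, lacZ or luciferase, and those three responder lines alone. Match backgrounds, run all seven each time, and rotate positions. Claim specificity only if the chaperone consistently differs from both unrelated proteins and its parental controls.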